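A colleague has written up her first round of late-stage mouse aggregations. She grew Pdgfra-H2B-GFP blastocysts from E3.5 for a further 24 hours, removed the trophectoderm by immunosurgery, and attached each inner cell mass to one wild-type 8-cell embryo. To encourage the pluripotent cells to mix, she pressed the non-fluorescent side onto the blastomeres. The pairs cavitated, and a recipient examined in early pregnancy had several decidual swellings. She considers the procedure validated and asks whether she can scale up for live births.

Cavities and decidual swellings arise whenever there is enough working trophectoderm to accumulate fluid and trigger implantation. They do not require it to cover the whole embryo, so these observations do not validate the procedure.

The non-fluorescent side is the epiblast. By presenting it to the host, she left the polarised primitive endoderm facing out, where it remains in place of trophectoderm. The donor cannot supply the missing trophectoderm, and I would expect few or no births.

She should reverse the orientation before scaling up. In M2 with 300 µg/ml phytohaemagglutinin, she should keep the partners apart, turn the GFP-positive face towards the blastomeres under fluorescence, and then press them together. After an M2 rinse, each pair goes into KSOM under oil, where she should confirm that it has not rolled.

Any remaining embryos from the first round should be inspected for surface GFP. A new pilot, stained at 48 hours, should show continuous CDX2-positive trophectoderm around all donor cells. She can then transfer later batches at about 24 hours to day-one pseudopregnant recipients.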